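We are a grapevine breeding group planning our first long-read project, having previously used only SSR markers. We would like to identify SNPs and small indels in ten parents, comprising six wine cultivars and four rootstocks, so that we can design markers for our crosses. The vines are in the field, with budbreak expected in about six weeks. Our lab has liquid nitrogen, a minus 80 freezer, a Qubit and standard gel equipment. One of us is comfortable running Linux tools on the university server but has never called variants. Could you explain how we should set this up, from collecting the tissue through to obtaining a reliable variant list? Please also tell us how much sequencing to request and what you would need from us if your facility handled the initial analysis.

I'd request PacBio HiFi at 30x per parent, about 15 Gb each, with 15 to 18 kb barcoded libraries. Budget for two or three Revio cells. Illumina at 30x is cheaper if you only need SNPs, but maps less well in divergent rootstocks.

Book sequencing now. Two to three weeks after budbreak, collect 2 to 3 g of young leaves from one vine per parent, plus a spare batch. Freeze immediately in liquid nitrogen, store at minus 80 and confirm identities with your SSRs.

Extract using a sorbitol prewash and CTAB with PVP to remove polyphenols, without vortexing. Practise on one sample first. Aim for 5 micrograms by Qubit, mostly above 30 kb. Have the facility check size and purity, which ordinary gels can't establish, or outsource extraction.

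Align to PN40024 T2T with pbmm2, call with DeepVariant's PacBio model and merge with GLnexus. Start by keeping genotypes with quality of at least 20 and depth between 10 and twice the median. Avoid unusually dense SNP clusters, especially in the rootstocks, since reads from sequence missing in PN40024 can land on related repeats and create false SNPs despite high mapping quality. For KASP markers, choose SNPs informative in your cross with 50 bases of unique, invariant flank either side. Validate a few dozen on parents and progeny.

For analysis, a facility needs sample names, species or pedigrees, planned crosses, target traits and your preferred reference. Ask for reads, BAMs, gVCFs and the joint VCF back.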